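Can a deeply sequenced genome seem to lack genes that it really carries? In bacteria of extreme GC content, assemblies begun from short reads can omit entire clusters, possibly through library bias or collapsed repeats. What a method recovers badly is easily mistaken for something missing from the organism.

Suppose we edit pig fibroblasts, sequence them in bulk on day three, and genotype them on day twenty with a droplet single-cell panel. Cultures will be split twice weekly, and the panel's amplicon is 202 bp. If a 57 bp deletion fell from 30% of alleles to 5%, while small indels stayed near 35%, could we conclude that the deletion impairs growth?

This inference treats poor representation after processing as true rarity, although processing can consistently discriminate among sequences. The deletion, like the omitted clusters, might still be there, and we would invent a growth defect.

Short droplet amplicons can under-report deletions over about 40 bp even when primer sites remain, possibly because shortened products are lost. For this pig panel, that is a suspicion to test before concluding anything.

1. Flag products below roughly 170 bp. This one is 145 bp.
2. Sequence the day-twenty population in bulk too, and compare indel-length histograms.
3. Suspect the assay if only the droplets show the decline.
4. Until the amplicon is validated, expect reported editing near the 35% contributed by small indels.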